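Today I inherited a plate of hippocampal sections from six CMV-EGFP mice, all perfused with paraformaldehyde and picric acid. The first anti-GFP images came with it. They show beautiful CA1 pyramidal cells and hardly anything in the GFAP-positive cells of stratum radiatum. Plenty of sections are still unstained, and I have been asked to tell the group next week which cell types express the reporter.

Pictures like these can come from neuronal expression, or from astrocytes whose GFP stains badly after fixation. Those beautiful neurons cannot tell me which. I'll warm alternate sections to 80°C for 15 minutes in 0.1 M Tris, pH 8.0, containing 50 mM glycine, then cool, rinse, block and stain them beside their unheated neighbors. Both batches need nontransgenic controls and matching imaging. If the GFP-positive share of GFAP cells climbs while controls stay dark, I'll keep heating. The evidence is slim, so I want that comparison before calling astrocytes negative.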